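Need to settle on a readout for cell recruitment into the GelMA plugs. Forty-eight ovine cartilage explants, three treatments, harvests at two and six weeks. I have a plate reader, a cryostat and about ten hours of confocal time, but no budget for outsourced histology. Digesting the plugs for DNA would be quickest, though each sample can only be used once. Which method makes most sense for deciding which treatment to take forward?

I'd cryosection the plugs within the cartilage and count nuclei by depth. DNA can't distinguish invasion from a surface layer, and low cell numbers are easily swamped by adhering cartilage.

- Use all eight explants per treatment and harvest, balanced across sheep. Choose the primary readout now, such as cells per mm² more than 100 µm inside the plug at six weeks.

- Fix overnight in 4% paraformaldehyde, take through 15% and 30% sucrose, and soak overnight in OCT. Cut vertically at 15 to 20 µm onto adhesive slides. Practice on spare GelMA, which tears and detaches easily.

- Stain three spaced central sections with DAPI, count blind in Fiji or QuPath, and average per explant.

- In the same sections, grade articular surface erosion from 0 (smooth) to 3 (lost) against fresh cartilage. Eroding matrix can release cells, making a protective treatment look worse. This varies between models, so check by plotting counts against grade.

- Use widefield fluorescence if available. Otherwise, ten confocal minutes per explant for single-plane 10× tiles leaves two hours for setup and repeats.

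If the gel won't section, bisect the constructs and image the cut faces by confocal. PicoGreen after papain digestion is the better choice only if total cell number is all you need, and it requires cell-free GelMA blanks. Halving constructs before fixation lets you freeze half of each plug to keep that option.

Take forward the treatment that gives deeper colonization consistently across animals, ideally with equal or less erosion, using safranin O on spare sections to break a tie.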